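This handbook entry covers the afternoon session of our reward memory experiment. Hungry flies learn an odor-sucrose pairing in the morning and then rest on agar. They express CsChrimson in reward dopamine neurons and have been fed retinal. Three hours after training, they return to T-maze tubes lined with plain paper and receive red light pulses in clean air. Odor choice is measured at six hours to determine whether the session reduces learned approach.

Dismissing these scores because the session took place in the maze would throw away valid data. Location matters when real sucrose is used to weaken memory, which calls for housing-type agar vials without added odor. Here, light activates the dopamine neurons directly, and memory loss from artificial activation has no such context requirement. Proceed in the maze.

1. Use the usual tubes and calibrated light settings, so that stimulation is consistent between runs.
2. Handle unilluminated siblings in parallel, because transfers and elapsed time can affect performance.
3. Illuminate driver-only and effector-only controls, to reveal effects of the light itself.
4. Return every group to sugar-free agar until testing, because hunger supports expression of the memory.
5. Score the difference between rewarded-arm and other-arm counts over their sum, averaging reciprocal sets to cancel odor bias.
6. Gather ten or more replicates per group and confirm that controls remember, so that a loss is interpretable.
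7. Record a selective decline as weaker memory expression, because choice behavior cannot demonstrate erasure.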